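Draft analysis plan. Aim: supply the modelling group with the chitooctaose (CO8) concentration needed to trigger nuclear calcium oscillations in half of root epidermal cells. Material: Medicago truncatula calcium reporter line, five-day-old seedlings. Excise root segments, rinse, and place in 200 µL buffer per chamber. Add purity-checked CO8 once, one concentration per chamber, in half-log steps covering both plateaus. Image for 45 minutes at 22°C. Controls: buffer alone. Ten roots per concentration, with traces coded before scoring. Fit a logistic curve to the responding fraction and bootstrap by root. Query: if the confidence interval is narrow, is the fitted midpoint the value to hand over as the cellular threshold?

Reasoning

The modellers need the CO8 concentration that cells experience when half of them respond, while the fitted curve uses the concentration pipetted into the chamber. Coded scoring limits observer bias, bootstrapping by root handles the dependence among neighbouring cells, and covering both plateaus constrains the fit. Buffer controls should reveal oscillations caused by excision. If the upper plateau is below 100%, the midpoint differs from the dose activating half of all cells, but that can be read from the same curve.

The remaining issue is whether the added CO8 stays present and intact. Roots secrete chitinases and carry them in their cell walls, and cut tissue can release more. Rinsing removes loose enzyme but neither wall-bound activity nor continuing secretion. The supply is also small: at 10 nM, 200 µL holds only 2 picomoles, with no replacement over 45 minutes. Modest hydrolysis or binding could remove a large share, especially at the root surface.

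Cleavage would do more than lower the dose. Shorter products such as CO4 and CO5 themselves trigger nuclear calcium oscillations in Medicago, so the response could reflect a changing mixture. Loss of CO8 would tend to raise the apparent threshold, while active fragments could offset or reverse that shift. The purity check describes only the starting material, and buffer alone contains no substrate to reveal breakdown. Similar roots could produce a very reproducible bias, leaving the interval narrow.

The midpoint should therefore be handed over only as an apparent half-maximal added dose for this chamber and exposure time. Breakdown is a credible risk, although its extent cannot be inferred from the plan. Before calling the value a cellular threshold, measure intact CO8 and its fragments over time by mass spectrometry in chambers with and without roots, and repeat doses near the midpoint under continuous fresh perfusion. Stable CO8 and an unchanged midpoint would support the intended interpretation.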